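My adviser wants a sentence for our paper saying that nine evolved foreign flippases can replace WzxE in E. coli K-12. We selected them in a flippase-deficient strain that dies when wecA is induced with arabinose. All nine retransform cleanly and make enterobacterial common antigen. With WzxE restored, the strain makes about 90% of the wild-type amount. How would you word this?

That 90% was measured with WzxE doing the transport. It does not mean your variants face only a tenth more work under native wecA control, where most could fail. For now, write "rescued under arabinose induction."

To claim more, restore native wecA regulation and add inducible wzxE elsewhere. Keep it induced while placing all nine, separately, behind wzxE's own promoter and ribosome-binding site. Score dilution plates with and without inducer for colony number and size, including WzxE and the unevolved flippase. Finally, remove inducible wzxE from successful strains and recheck antigen production.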